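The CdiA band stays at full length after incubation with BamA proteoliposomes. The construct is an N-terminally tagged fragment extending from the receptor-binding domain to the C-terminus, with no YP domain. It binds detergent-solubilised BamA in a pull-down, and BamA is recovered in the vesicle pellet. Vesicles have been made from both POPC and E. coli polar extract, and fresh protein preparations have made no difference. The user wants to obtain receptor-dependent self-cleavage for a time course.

**Likely cause.** Neither lipid permits this reaction, so purifying more protein will not help. Even proof that the vesicles support barrel folding would not clear them, because CdiA appears to use BamA as an anchor and accomplish insertion itself. Both the headgroup and the chains matter. Expect nothing from extract, unsaturated PC such as POPC, saturated C16 or C18 PC, or short-chain PE or PG. Saturated PC works from C10 through C14, and DMPC (14:0) works best.

**Remedy.** Rebuild the vesicles with DMPC.

1. Sonicate DMPC in aqueous suspension at 20 mg/ml. Pipette 40 µl into 200 µl of 10 µM BamA in pH 8 Tris-buffered saline containing 0.03% dodecyl maltoside. Set up a receptor-free twin.
2. Allow five minutes on ice, followed by 30 minutes in the cold with 8 ml of added detergent-free buffer.
3. Centrifuge at about 250,000 × g for two hours. Resuspend in 200 µl and give short sonication pulses until the suspension is translucent.
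4. Dilute CdiA straight from urea to 1 µM in a reaction containing about 2.5 µM BamA. Collect time points for four hours in a 25 °C block, as bench temperatures can drift across DMPC's transition near 24 °C.
5. Detect the tag and divide the cleaved signal by the combined cleaved and uncleaved signals.

**If the empty vesicles show some product.** Around one molecule in ten is normal, whereas BamA should drive cleavage of a clear majority. Do not return to extract to erase this faint band, because the real signal will vanish too. Verify that a receptor-binding mutant approaches background and that a cleavage-site mutant stays intact.

**If cleavage remains low.** Pellet the vesicles and wash with carbonate. Roughly four fifths of the CdiA should be stably associated by 30 minutes. Poor retention points to docking or insertion, while good retention points to the later cleavage step. Other constructs, temperatures or blends may rank lipids differently, so test those with and without BamA.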